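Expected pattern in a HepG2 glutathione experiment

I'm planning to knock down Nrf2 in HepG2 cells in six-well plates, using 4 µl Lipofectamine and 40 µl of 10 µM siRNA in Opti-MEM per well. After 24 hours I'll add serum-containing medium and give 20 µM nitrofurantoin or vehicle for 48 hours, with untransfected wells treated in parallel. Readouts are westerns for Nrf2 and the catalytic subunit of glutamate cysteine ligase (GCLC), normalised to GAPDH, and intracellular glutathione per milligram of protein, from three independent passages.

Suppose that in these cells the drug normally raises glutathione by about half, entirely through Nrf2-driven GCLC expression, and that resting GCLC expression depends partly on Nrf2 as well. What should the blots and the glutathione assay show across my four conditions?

Let's work from the signals. The blots report protein abundance, and glutathione reflects synthesis minus consumption and export. If knockdown failed, we would still see the drug raise GCLC and glutathione in transfected wells.

Could transfection itself mislead us? We are adding 400 pmol of siRNA, roughly 200 nM in 2 mL, which is high, although the lipid dose is ordinary. Untransfected wells don't control for that. However, such stress tends to nudge Nrf2 upwards, and it would have to overcome loss of most of the message to reverse our pattern. That is unlikely, though matched non-targeting siRNA would confirm specificity.

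Could existing GCLC hide the effect? Some will remain at dosing, but 72 hours allows substantial turnover, and knockdown usually lasts that long.

So, taking untransfected vehicle wells as 100%, we expect the drug to give stronger Nrf2 and GCLC bands and about 150% glutathione, although the Nrf2 rise may have faded by harvest. Knockdown with vehicle should give faint Nrf2, reduced but visible GCLC, and glutathione below 100%. Knockdown with drug should stay near that lowered level, with a small rise if some Nrf2 remains. GAPDH should stay steady throughout.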